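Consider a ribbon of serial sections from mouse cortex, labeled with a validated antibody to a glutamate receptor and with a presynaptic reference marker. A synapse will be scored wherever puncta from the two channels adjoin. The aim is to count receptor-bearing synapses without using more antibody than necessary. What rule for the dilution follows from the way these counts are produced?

For some such antibodies, 100-fold dilution leaves the synaptic fraction of puncta, F, roughly constant while detected synapse density, D, falls two- to eightfold.

With P receptor puncta per volume, D is approximately F × P. Dilution can therefore reduce P and D together without registering in F. Maximizing F then selects among fluctuations of up to about 15 percentage points, and can forfeit over half the detections.

The rule must therefore use D. Measure both across fivefold dilution steps under constant settings, and stop at the last step that preserves D, going further only if F rises beyond those fluctuations.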